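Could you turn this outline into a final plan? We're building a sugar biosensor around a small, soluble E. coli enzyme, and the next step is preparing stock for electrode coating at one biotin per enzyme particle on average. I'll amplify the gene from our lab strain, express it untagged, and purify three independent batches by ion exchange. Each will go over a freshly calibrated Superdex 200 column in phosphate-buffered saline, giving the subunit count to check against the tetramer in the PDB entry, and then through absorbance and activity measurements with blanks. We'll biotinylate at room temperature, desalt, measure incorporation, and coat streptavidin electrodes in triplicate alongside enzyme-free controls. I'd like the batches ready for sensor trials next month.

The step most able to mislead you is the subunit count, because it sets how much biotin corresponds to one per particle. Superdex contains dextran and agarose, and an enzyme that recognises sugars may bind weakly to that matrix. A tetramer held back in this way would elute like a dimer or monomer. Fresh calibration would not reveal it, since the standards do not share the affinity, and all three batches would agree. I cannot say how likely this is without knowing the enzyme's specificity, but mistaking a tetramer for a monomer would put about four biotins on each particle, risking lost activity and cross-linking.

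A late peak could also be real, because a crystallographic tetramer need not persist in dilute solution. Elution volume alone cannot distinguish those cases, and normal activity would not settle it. Would a peak at the tetramer position be any less ambiguous? If retention or dissociation can make a tetramer look like a dimer, either could make a larger assembly look like a tetramer. The PDB entry cannot exclude that, since it describes a crystal of a protein whose sequence may differ from your strain's. I have no evidence that your enzyme is larger, but if it had six subunits and you assumed four, each particle would average 1.5 biotins while your calculation said one.

Treat the column's count as provisional wherever the peak falls. Express, purify and assay the three batches as outlined, sequencing the clone to compare it with the deposited protein. Before labelling, have one batch measured in PBS by multi-angle light scattering, which gives mass regardless of retention. Use a high and a low concentration, since a shifting mass would suggest a mixture of assemblies. Calculate particle concentration from the mass nearest your labelling conditions, then biotinylate, desalt, measure incorporation and coat your triplicates and controls.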